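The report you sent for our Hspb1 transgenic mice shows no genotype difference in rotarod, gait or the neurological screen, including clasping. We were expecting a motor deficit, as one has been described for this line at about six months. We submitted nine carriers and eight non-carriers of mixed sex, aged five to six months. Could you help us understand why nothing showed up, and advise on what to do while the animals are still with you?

Most likely your mice are too young, as they are only just reaching the reported onset, which can shift with background and expression level. These small, mixed-sex groups would also reliably reveal only a large deficit, around 1.5 standard deviations. We suggest the following:

1. Leave them with us for retesting at eight and ten months, protocol permitting, accounting for sex and weight.
2. Let us add hindlimb grip strength and sciatic recordings now, since muscle response amplitudes can fall before rotarod performance does. Brief clasping screens can miss gradual leg closure, so with ethical approval we could also film one six-minute suspension, comparing hindlimb angles at 1 to 2 and 4 to 5 minutes. This would be exploratory in your line.
3. Send us the original paper and your breeding records so we can compare variant, background and methods.

If they remain normal, we would collect nerve, spinal cord and muscle to check transgene protein and denervation before you breed a larger cohort.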